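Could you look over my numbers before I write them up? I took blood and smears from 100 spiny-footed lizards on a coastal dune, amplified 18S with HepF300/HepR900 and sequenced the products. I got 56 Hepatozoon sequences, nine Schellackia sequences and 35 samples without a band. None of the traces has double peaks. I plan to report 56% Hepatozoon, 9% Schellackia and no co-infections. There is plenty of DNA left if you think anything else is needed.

Your nine Schellackia lizards may also have Hepatozoon. In a mixed infection, HepF300/HepR900 tend to amplify Schellackia at the expense of their intended target, so the absence of double peaks cannot support "no co-infections". Here is what I would do.

1. Enter those nine as Schellackia positive with unknown Hepatozoon status.

2. Test their DNA with hemogregarine-specific HEMO primers and confirm the products by sequencing. Write "not detected" only if this independent test is negative.

3. Search their smears. Finding gamonts establishes hemogregarine infection, whereas finding none leaves the question open.

4. Tabulate the methods side by side and accept any verified positive. With P positive and U unresolved among N lizards, report detected prevalence from P/N to (P+U)/N. Yours currently runs from 56% to 65%.

5. If possible, screen all 100 by qPCR. Light infections among the 35 without bands could add more positives than the nine retests do.

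The primer bias is known from few animals, so try known template mixtures if co-infection will be a headline result. Treat 9% as a minimum too, since a Hepatozoon read does not exclude Schellackia.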